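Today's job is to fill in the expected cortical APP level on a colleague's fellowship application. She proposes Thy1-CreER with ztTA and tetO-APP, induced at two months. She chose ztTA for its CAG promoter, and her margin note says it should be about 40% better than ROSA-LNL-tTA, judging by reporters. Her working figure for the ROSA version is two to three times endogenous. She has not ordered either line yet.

Multiplying by 1.4 would have me promise three- to fourfold APP from mice that may make no transgene at all. Scaling only the added protein is no better. Both calculations assume that excision, tTA production and responder activation all work in her cross, which reporter efficiency cannot establish.

For ztTA with this kind of driver and responder, my estimate is about 1 times endogenous, meaning nothing added. I will recommend ordering ROSA-LNL-tTA and writing two- to threefold.

I will also add a pilot before colony expansion, with about four mice each for induced triples, uninduced triples, converter plus responder, responder alone and nontransgenics. Two weeks after tamoxifen, 6E10 beside a positive lysate will tell her whether human APP is present. Y188 signal over GAPDH, divided by the nontransgenic mean, will tell her the total.

I should be honest that this default rests on little evidence and has no known mechanism. Constitutive Cre or another responder might change the ranking, so she should test each new combination.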